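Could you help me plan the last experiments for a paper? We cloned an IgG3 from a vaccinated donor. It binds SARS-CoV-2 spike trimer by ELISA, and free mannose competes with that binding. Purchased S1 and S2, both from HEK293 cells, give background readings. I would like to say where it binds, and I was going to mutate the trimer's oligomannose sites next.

First buy the N-terminal and receptor-binding domains and titrate them beside S1, S2 and trimer. A domain can give trimer-level signal while S1 gives none, even with everything made in HEK293 cells. The evidence comes from few antibodies, so only your plate can tell whether yours behaves this way. Keep it as IgG3, because IgG1 conversion can weaken binding, and include two control antibodies per domain.

Don't restrict yourself to oligomannose sites, since a mannose binder can still require complex glycans. Compare untreated, mock-incubated, PNGase F-treated and denatured, reduced antigen. Then try antigen from GnTI-deficient cells, verifying its lower mass. Weaker binding there points to processed glycans.

In any positive domain, knock out every N-linked site separately. Divide each mutant's area under the titration curve by the wild-type area. Low ratios nominate contacts.

Finally, test those knockouts individually and jointly in soluble trimer, along with a construct lacking the region. Unchanged binding could mean an incidental contact or compensation by other sites. Without confirmation, your paper should claim only isolated-domain binding and a probable glycan contact.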